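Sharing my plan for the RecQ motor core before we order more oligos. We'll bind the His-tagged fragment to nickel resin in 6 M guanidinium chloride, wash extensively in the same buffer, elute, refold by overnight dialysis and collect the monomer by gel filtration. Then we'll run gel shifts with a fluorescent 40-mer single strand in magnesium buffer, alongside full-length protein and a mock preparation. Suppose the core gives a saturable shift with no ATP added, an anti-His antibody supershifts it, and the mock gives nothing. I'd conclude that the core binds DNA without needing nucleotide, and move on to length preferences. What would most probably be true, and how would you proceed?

The claim depends on there really being no nucleotide, so I start with carryover. An ATPase purified natively can bring bound ADP or ATP along, but yours is unfolded in 6 M guanidinium and washed extensively while immobilised. That should remove nucleotide along with bound host nucleic acid, and dialysis and gel filtration dilute any remainder further. Magnesium in the binding buffer cannot restore what has gone.

Could another protein be shifting the probe? E. coli SSB would be the obvious suspect, but denaturing washes and the blank mock argue against it, and the supershift places your tagged fragment in the complex.

Guanidinium also destroys the fold and strips any structural metal, so refolding is a fair concern. However, the two RecA-like motor domains are distinct from the adjoining zinc-binding region, and recovering a monomer that binds saturably argues against sticky aggregates. It does not prove that every molecule is native, so I would treat the affinity as apparent.

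That leaves the attachments. A histidine tag can add electrostatic attraction, especially at acidic pH, but is mostly uncharged in the usual slightly alkaline binding buffers and is unlikely to create a stable shift by itself. The fluorophore can contribute hydrophobic contacts too. I doubt that it accounts for binding to a 40-mer, although its relative contribution could grow as you shorten the DNA. Meanwhile, binding single strands without nucleotide is just what I would expect of this helicase family, where ATP modulates the grip and drives movement.

Most probably your conclusion is right, and the core binds single-stranded DNA without nucleotide. I would order the length series, running it as unlabelled competitors against the existing fluorescent 40-mer and including the unlabelled 40-mer as the reference. That gives you the length preferences while showing whether the dye matters.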